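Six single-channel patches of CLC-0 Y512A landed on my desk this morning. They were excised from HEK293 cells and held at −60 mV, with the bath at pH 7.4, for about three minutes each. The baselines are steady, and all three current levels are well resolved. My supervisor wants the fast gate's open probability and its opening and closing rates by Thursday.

First I need to decide what zero current means. Either both fast gates are shut or the common slow gate is. Y512A is supposed to suppress inactivation, but I should still expect something like one slow closure per second. Some will last under 200 ms and hide in the tail of the roughly 10 ms fast closures, so trimming gaps by eye won't do. Leftovers would depress Po and the opening rate while the closing rate looked fine.

1. I'll view a copy filtered at 5 Hz to see the slow closures, and idealize a separate 100 Hz copy into three levels.
2. I'll plot cumulative zero-current dwells on semilogarithmic axes and fit the first straight stretch for τ₀. A tail above that line points to the slow gate.
3. I'll cut at 5τ₀, probably near 50 ms, which costs under 1% of real fast closures. This is the step that matters most. Each longer zero-current event goes completely, including its share of total time and its entry and exit transitions.
4. From the remaining times at each level, I'll get Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. With Nᵢⱼ counting steps from level i to j, my per-pore opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁), and my closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁). I'll correct for missed events if dwells approach the dead time.
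6. I'll check occupancies against (1−Po)², 2Po(1−Po) and Po², and τ₀ against 1/(2α). If N₁₂/T₁ clearly exceeds α, I still have contamination.
7. I'll repeat this with cutoffs from 4τ₀ to 10τ₀, and report the spread and the fraction of time removed.

No cutoff catches slow closures as short as fast ones, so if the checks fail I'll fit a model with inactivated states. On Thursday I'll also suggest the much cleaner C212S background for future fast-gate work.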